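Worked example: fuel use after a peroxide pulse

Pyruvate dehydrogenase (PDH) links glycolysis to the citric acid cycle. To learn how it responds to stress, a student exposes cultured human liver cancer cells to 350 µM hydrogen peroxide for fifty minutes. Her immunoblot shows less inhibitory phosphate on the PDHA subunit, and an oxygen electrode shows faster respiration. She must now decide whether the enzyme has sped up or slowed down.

It has probably slowed. Another subunit, DLAT, carries three cysteines whose reversible oxidation can inhibit even a dephosphorylated complex. Meanwhile, burning glutamine can accelerate respiration, so both observations can mimic activation. The student should isolate mitochondria from treated and untreated cells with phosphatase inhibitors, measure the PDH reaction rate, and divide by protein content. Her buffers should omit reductants, which could undo the inhibition. Repeating the oxygen measurement with glutaminase blocked will expose glutamine's contribution. Not every laboratory finds this pattern, so verify it in each new cell system.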